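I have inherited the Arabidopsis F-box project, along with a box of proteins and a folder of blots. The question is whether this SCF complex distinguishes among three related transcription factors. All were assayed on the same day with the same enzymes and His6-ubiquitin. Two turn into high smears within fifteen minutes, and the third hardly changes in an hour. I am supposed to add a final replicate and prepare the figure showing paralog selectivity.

Another replicate would reproduce any bias already built into the assay, and I can see one possible source. His6 on ubiquitin can hold back one substrate while another is modified normally by the same ligase. The two good smears show that the enzymes work, but they cannot tell me whether the third paralog tolerates that ubiquitin.

My first experiment should be the slow paralog and one fast paralog, each with His6-tagged and untagged ubiquitin at matched concentrations. Nothing else changes, including the E2. I will add Flag-ubiquitin lanes to see whether a different tag also causes trouble.

If removing the tag helps only the slow paralog, the old comparison was distorted. If it helps both about equally, I should suspect the stock or a general tag defect. If it helps neither, I move on to the E2, folding, binding to the F-box protein and any missing priming modification.

For the figure, all three get untagged ubiquitin at 75 µM. I will start with 0.2 µM transcription factor, 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF and 5 mM Mg-ATP at 30°C, quenching samples in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes. Cdc34 and UbcH5b get separate series, each with minus-ligase tubes. If UbcH5b crawls, I can use 1 µM with 150 nM ligase.

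Then I blot for each factor and measure its unmodified band, U, below saturation. Conversion is 1 − U(t)/U(0), and I compare the early ligase-dependent slopes. Smear darkness would partly reflect my three different antibodies.

The selectivity may well be real. Little is known about how often the tag interferes, so I need those side-by-side lanes to decide. Either way, the legend should claim only a preference in vitro, since none of this establishes regulation in the plant.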